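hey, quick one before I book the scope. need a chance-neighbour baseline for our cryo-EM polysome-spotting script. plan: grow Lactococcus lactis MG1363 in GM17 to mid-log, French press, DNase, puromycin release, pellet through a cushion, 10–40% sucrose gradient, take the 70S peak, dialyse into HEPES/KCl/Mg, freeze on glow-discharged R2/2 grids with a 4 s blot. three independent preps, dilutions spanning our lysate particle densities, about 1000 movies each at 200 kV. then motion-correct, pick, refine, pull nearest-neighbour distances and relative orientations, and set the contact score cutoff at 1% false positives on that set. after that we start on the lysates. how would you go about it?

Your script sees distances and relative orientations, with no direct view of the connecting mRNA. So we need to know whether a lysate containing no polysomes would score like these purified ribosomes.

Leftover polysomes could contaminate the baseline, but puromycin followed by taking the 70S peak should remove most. But does sedimenting at 70S mean a ribosome is still single when it freezes? Lactococcus makes 100S dimers using the long form of hibernation promoting factor, which links small subunits through its own dimerisation domain. Mid-log growth does not guarantee that the factor is absent, and it is so small that a monomer carrying it runs in the 70S peak. Those monomers then spend hours dialysing in magnesium buffer among vacant ribosomes, with every opportunity to pair. The gradient cannot remove dimers that form afterwards.

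Such pairs would be close together, with repeatable orientations and touching small subunits, so your script could well score them like polysomes. Since the top 1% of scores sets the cutoff, even a few percent of real dimers could push it up and hide polysomes in the lysates. All three preps would share the bias, and dilution need not separate stable pairs.

I can't predict the proportion, but I would not treat wild-type 70S as chance-only. Make the baseline by the same workflow from a strain lacking the factor, and screen a small dialysed sample for recurring 30S–30S contacts before booking the full collection.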